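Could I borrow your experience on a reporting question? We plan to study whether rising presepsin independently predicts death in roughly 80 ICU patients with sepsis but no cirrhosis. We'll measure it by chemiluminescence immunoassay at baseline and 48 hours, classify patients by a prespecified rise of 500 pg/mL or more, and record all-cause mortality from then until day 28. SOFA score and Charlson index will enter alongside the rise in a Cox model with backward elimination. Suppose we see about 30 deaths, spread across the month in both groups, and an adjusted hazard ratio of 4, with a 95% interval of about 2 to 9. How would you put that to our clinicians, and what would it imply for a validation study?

The first thing I'd consider is kidney function, because presepsin is cleared renally and a rise could partly reflect worsening kidney injury. SOFA captures some of that, although a baseline score misses later deterioration. It would take strong residual confounding to erase a hazard ratio of 4, and the rise would still predict death, so this mainly limits what "independent" means.

Overfitting is the other concern. Thirty deaths for three candidate predictors, with a prespecified threshold, is reasonable. Backward elimination may flatter the estimate somewhat, but is unlikely to create it. Report the full three-variable model too.

I'd tell clinicians: "Among septic patients without cirrhosis who were alive at 48 hours, a presepsin rise of at least 500 pg/mL was associated with about four times the rate of death through day 28, allowing for severity and comorbidity. The plausible range is two to nine times." Give each group's absolute mortality, since this doesn't mean four times the probability of dying.

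That justifies validation with the same assay, threshold and 48-hour start, recording creatinine change and dialysis. Plan for a hazard ratio nearer 2, which needs roughly 100 deaths, or 270 similar patients, for 90% power if a third show the rise. Test whether it improves prediction beyond SOFA and Charlson before using it to guide care.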